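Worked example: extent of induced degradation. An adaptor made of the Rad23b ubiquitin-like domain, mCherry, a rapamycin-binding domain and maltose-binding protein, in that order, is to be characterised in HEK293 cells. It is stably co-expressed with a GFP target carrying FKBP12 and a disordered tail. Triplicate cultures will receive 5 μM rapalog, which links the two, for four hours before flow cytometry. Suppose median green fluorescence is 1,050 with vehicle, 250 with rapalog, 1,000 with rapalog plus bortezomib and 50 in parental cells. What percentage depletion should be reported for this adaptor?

I'll start by removing the 50 units of autofluorescence, which leaves 1,000 with vehicle, 200 with rapalog and 950 with rapalog plus bortezomib. That is a loss of 800 units, of which 750 are prevented by inhibiting the proteasome.

I wonder whether mCherry affects that result. It adds roughly 27 kDa between the proteasome-binding and drug-binding domains, so it could change how the target is presented, and with it the speed or dose response. But it is part of the adaptor being characterised, so any such effect belongs in the answer. It would matter only if I claimed the same figure for an adaptor without mCherry. Any burden from expressing it is shared by the vehicle cultures, and its contribution to the green channel should be small. Even 20 extra units of background would only move the result from 80% to about 82%.

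Next I'll compare the rates. Losing four fifths of the signal in four hours requires a half-life of roughly 1.7 hours or less. Dilution by growth, with a doubling time of about a day, could remove only around 10% even if synthesis stopped. The bortezomib result also leaves just 5% of the starting signal for other causes of loss.

Could the rapalog run out or saturate the partners? At 5 μM, a millilitre holds about 5 nanomoles, against a rough estimate of a few to tens of picomoles of target in a million cells, so it won't run out. Excess linker can occupy two partners separately, but rapalogs bind cooperatively, and any such effect would simply be part of the performance at this dose.

I would report 80% depletion, calculated as (1,050 − 250)/(1,050 − 50), after four hours with 5 μM rapalog. Bortezomib holds the signal at 95% of vehicle, supporting proteasome-dependent degradation.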